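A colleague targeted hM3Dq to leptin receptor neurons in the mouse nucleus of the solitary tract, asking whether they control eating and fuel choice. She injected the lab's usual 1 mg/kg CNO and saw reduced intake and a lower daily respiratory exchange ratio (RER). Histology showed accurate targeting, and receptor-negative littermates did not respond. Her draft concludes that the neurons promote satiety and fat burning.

Low intake with low RER can arise when a mouse loses its appetite, or when intense neuronal activation pushes it towards torpor, so that it cools and idles on stored fat. A routine 1 mg/kg can do the latter, even with perfect targeting and clean controls.

The essential revision is a dose series. She should allow three days of cage acclimation and three of baseline, then test vehicle against 0.03, 0.1, 0.3 and 1 mg/kg. Each session needs hourly energy expenditure and body temperatures at 0, 2 and 24 hours, since daily averages can conceal short-lived suppression. Her conclusions should come from the smallest dose that reduces eating while sparing both measures. That may be near 0.03 mg/kg, although thresholds probably differ between circuits.

“Fat burning” also requires an absolute rate: 1.67 × (VO2 − VCO2) gives mg/h from gases in ml/h. “Satiety” requires a conditioned taste avoidance test for sickness.

Until then, the draft should give the dose and reductions and say that torpor-like suppression was not excluded.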